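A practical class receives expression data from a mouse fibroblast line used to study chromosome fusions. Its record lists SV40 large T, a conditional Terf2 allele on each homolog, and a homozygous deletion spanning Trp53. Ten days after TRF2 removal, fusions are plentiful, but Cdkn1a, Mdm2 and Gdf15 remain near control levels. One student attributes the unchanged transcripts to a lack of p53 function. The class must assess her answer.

Damage can induce genes through p53 only if cells can still make that protein.

Question 1. When would assuming no p53 function mislead?

It would mislead if large T merely restrained p53, because sustained uncapping can still induce its targets in such fibroblasts.

Question 2. Does that concern apply here?

It does not. Both copies of Trp53 are deleted, leaving nothing to activate.

Question 3. How should her answer be marked?

Mark it correct. The fusions demonstrate uncapping, and the three flat targets fit the genotype, so the straightforward interpretation holds.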